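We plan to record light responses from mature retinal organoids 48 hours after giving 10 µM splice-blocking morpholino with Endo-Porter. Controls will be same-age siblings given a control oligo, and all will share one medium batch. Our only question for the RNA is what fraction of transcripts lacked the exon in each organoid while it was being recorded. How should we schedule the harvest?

Many would worry about exon inclusion shifting with development, but your same-age siblings cover that.

What catches my eye is a single early look at a slow process. That misleads when the reading is taken as a measure of eventual capacity. In these organoids, skipping can climb for a month, so a good oligo may be rejected at two days.

You, however, are asking what was present during the recording. Skipping may well be low then, and might have risen later, but that cannot change the answer. Lyse each organoid straight after recording, run RT-PCR, and report 100 × skipped / (skipped + full-length) as its 48-hour value. One harvest is all you need.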